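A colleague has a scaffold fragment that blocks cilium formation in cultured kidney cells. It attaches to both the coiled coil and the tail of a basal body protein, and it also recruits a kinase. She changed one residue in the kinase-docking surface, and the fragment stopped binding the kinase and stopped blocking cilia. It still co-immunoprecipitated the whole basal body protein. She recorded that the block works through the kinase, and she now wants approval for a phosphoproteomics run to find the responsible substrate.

Before booking the run, repeat the pull-down against the basal body protein lacking its tail and, separately, lacking its coiled coil. Compare the same wild-type and mutant fragments used in the cilium assay, with the whole protein alongside. Either attachment might sustain the band she saw, hiding loss of the other. If the mutant matches wild-type binding at both sites, the substrate search is reasonable. If it fails where wild type binds, the block could require the kinase, that attachment or both, and she might be hunting a substrate that does not exist.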